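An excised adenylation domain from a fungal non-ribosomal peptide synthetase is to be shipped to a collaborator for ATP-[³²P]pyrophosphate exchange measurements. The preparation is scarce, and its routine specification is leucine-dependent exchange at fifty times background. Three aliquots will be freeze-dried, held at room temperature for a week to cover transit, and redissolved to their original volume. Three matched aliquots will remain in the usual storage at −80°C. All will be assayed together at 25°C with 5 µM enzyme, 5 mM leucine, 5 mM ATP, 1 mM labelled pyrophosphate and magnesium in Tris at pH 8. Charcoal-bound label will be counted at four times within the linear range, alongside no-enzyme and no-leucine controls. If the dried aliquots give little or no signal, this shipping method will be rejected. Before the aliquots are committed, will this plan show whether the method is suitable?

Freeze-drying can unfold or aggregate a protein, and an excised domain may be especially vulnerable. That damage is what the trial is meant to detect, so the concern is whether anything else could remove the signal or disguise a real loss. Restoring the original volume also restores the concentrations of nonvolatile solutes, and assaying everything together in the same buffer removes differences in label age and reagent quality.

Magnesium pyrophosphate can precipitate, and a contaminating pyrophosphatase could consume the labelled substrate. Either might depress exchange, but both sets of aliquots come from one preparation and receive the same mixture. A general assay failure would therefore appear in the frozen samples too, where the expected signal is fifty times background. If those perform normally and the dried samples do not, the treatment is the reasonable explanation.

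Could damaged material look healthy? At 5 µM enzyme, exchange might approach isotopic equilibrium, where a partly inactivated sample would eventually give as many counts as an intact one. Four measurements within the linear range prevent this, because the comparison is between rates. The no-enzyme control accounts for free label carried over on the charcoal, and the no-leucine control accounts for exchange unrelated to the intended substrate. With that much room above background, partial losses should be measurable as well as complete ones.

Exchange does not report every property of an adenylation domain, and it would not establish that transfer to a carrier protein survives. Here, however, the collaborator will measure exchange itself, so the test matches the intended use. Three aliquots per condition are enough to expose a large or erratic loss, and the week at room temperature is a reasonable stand-in for ordinary transit, though not for extreme heat.

The plan can be expected, with good confidence, to show whether the method is suitable, and further controls would consume scarce protein for little gain. The aliquots should be committed as proposed. Rates close to those of the frozen samples would support shipping, and little or no signal would justify rejection.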